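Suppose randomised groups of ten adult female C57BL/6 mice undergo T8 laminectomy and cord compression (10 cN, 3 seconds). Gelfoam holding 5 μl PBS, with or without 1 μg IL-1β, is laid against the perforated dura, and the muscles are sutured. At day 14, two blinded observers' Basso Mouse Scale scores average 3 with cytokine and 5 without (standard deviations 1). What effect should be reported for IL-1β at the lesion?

Gelfoam acts as a short-lived reservoir, releasing IL-1β through the perforated dura onto the injured cord. The Basso Mouse Scale runs from 0, for no ankle movement, to 9, for normal locomotion. A score of 3 indicates paw placing or dorsal stepping, whereas 5 indicates frequent or consistent plantar stepping.

The sponge could swell and press on the cord, and opening the dura could add damage. To explain the gap, however, these would have to affect the cytokine group more. Both groups receive the same perforation, sponge and fluid volume, with randomised allocation and blinded scoring, so the comparison isolates the added cytokine.

The difference is 2 points, with a standard error of about 0.45. Treating the scores as approximately continuous gives a 95% confidence interval of roughly 1.1 to 2.9 points and p below 0.001.

The report should state that 1 μg of IL-1β applied at the lesion worsened locomotor recovery at day 14, lowering scores by about 2 points relative to PBS.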